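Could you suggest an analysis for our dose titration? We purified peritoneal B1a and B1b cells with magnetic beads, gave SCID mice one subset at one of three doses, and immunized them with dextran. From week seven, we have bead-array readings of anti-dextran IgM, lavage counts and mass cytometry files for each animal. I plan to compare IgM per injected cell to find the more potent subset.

These readings come from cells that have spent weeks repopulating an empty host. Through CD5 loss or contaminant outgrowth, B1a recipients can acquire B1b cells, so dividing by injected dose or total B cells may mask a potency difference.

For each animal, multiply live lavage cells by each subset's fraction of live events. Plot anti-dextran IgM against the two counts separately, marking dose and injected subset. IgM that follows B1b numbers in both arms suggests CD5-negative responders. Evidence for this drift is limited and varies between labs, so look for it in your files first.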